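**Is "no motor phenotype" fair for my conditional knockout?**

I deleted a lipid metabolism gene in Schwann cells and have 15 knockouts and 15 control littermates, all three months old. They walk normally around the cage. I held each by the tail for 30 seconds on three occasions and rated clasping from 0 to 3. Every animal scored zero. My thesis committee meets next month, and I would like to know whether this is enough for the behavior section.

So far you can write "no clasping within 30 seconds". A mouse with slight nerve dysfunction may look normal through the first two minutes before its legs drift inward. Healthy animals usually hold theirs apart for six. Your three trials cannot be assumed to add up to a long one, and a 0–3 scale can overlook partial narrowing.

Get approval for six uninterrupted minutes, then film each animal hanging from a fixed support with its belly toward the camera. End the trial if it becomes distressed. Using coded videos, measure the hindlimb angle during minutes 1–2 and 4–5. A sensible, though unvalidated, rule is to draw lines from tail base to heels every ten seconds, omit twisting or climbing frames, and average each window per mouse.

Compare genotypes in both windows, making the later one primary. Your controls should mostly still be spread then. The windows come from a single model, so graph every minute too.

If the knockouts narrow, follow up with rotarod and nerve conduction. Otherwise, report the negative with its duration, remembering that neuropathy remains possible.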